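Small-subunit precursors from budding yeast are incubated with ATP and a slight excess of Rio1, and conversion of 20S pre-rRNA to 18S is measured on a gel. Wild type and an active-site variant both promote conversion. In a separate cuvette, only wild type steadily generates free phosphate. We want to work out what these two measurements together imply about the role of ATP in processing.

Let E enzymes each split n ATP molecules and retain r phosphates. Free phosphate is E(n − r). If processing takes one cleavage, up to En particles mature. Setting n = r = 1 gives zero signal yet allows E mature particles, so rescue cannot establish that n = 0.

Total ADP, however, equals En regardless of retention. Therefore, load particle-bound variant with alpha-labelled ATP, incubate, denature and quantify ADP above background. Divide by the amount of nucleotide-loaded enzyme to estimate n. A value near one reveals cleavage, although it does not prove that processing requires it.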